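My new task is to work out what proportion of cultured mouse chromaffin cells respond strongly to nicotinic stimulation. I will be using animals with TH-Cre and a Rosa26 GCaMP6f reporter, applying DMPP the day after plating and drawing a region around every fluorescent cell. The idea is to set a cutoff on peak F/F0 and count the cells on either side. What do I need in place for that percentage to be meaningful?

A cutoff would probably just sort my cells by resting brightness. In these cultures, the barely visible cells peak seven to eight times lower in F/F0 than the bright ones, while rising and falling at about the same speed. My denominator would be unreliable too, since TH-Cre coverage swings widely between cultures.

The main thing I need is a different driver. Sox10-Cre (Jax 25807) labels virtually the whole chromaffin population and gives reliably large signals.

For any TH-Cre dishes I use meanwhile, I'll fix the imaging settings and tabulate numbers, amplitudes and kinetics separately for high and low basal fluorescence. Faint cells might hold little GCaMP6f, or they might really have less calcium at rest and during stimulation. To tell, I'll follow DMPP with ionomycin and high calcium, and subtract the reporter-negative cell signal from everything. If faint cells top out far lower but DMPP takes them a similar fraction of the way, that favors weak expression.

I'll request the Sox10-Cre cross today and base the percentage on those cultures.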